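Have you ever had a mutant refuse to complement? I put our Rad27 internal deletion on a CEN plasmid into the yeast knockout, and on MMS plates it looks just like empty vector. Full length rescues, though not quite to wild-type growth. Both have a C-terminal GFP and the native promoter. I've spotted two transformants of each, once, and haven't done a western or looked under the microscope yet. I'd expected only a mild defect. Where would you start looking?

I'd start with the microscope and a western, because my best bet is that the deletion protein is unstable or isn't reaching the nucleus. Internal deletions easily disrupt folding, and the nuclease domain of Rad27 makes up most of the protein.

Look at log-phase cells with a DNA stain, alongside full length and empty vector, as the signal from the native promoter will be modest. Blot the same cultures with anti-GFP, using a TCA or alkaline extraction. Meanwhile, get the whole plasmid sequenced, since both transformants would share any cloning error and a frameshift would look exactly like empty vector.

If the sequence is right but you see little protein or mostly free GFP, suspect folding. Try plates at 25 °C, and redesign the junction from the AlphaFold model with a smaller deletion or a short flexible linker. If it's intact but cytoplasmic, check whether you disturbed the basic C-terminal tail, and add an SV40 NLS.

If it's abundant and nuclear, the tag is the next suspect. The PCNA-binding motif lies near the C terminus, and GFP could turn a mild defect into a severe one. Your incomplete full-length rescue fits that, although plasmid loss can do the same. I'd start making untagged versions of both now.

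The MMS dose may also be too high to reveal partial function. Repeat with three or four transformants, in fivefold dilutions on fresh plates at 0, 0.005, 0.01 and 0.02% MMS, keeping selection and including wild type with empty vector. Add a plate at 37 °C without MMS, where the knockout grows poorly, for a second readout. Use fresh transformants, because rad27 strains are strong mutators.

If the untagged deletion still looks null, integrate it at the native locus and confirm expression with a small tag. A stable, nuclear protein that fails there means something you removed matters more than you expected, and smaller deletions or a flap cleavage assay would tell you why. It could be just one DNA-contacting residue at the deletion's edge, so check both endpoints on a DNA-bound FEN1 structure and add back any suspect before crediting the whole region.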